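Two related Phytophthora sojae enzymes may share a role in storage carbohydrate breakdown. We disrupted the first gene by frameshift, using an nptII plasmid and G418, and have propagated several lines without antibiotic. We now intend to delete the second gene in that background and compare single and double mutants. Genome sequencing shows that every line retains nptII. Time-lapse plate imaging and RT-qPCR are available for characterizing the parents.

Parent eligibility will depend on marker expression and drug response. Excluding lines because they contain nptII reads would discard usable material, since a completely silenced copy leaves G418 available for a second round with new nptII plasmid.

We will image each candidate on 50 μg/ml G418 next to wild type and a resistant isolate. Any sustained hyphal extension means exclusion. For RT-qPCR, nptII must be undetectable, with normal actin amplification, a positive resistant isolate and clean reactions lacking reverse transcriptase. A large fold reduction is insufficient, because residual expression can produce numerous colonies that are merely the single mutant.

The chosen parent will undergo a mock transformation, which must show good drug-free regeneration and zero colonies under selection. Support for marker reuse is narrow, and this tests it in our material. If background persists across candidates despite further subculture, we will use oxathiapiprolin selection.

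Otherwise, we will deliver the second editing construct with fresh nptII and select at 50 μg/ml. Only single-zoospore isolates genotyped at both loci will enter the carbohydrate comparison.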